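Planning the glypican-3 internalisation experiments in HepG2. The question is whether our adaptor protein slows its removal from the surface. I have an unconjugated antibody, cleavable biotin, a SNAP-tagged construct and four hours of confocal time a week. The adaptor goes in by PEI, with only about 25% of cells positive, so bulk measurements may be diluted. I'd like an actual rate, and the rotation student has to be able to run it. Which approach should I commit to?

Commit to an antibody pulse-chase by flow cytometry, but replace the PEI. The assay follows endogenous glypican-3, and gating solves the 25% problem. PEI promotes internalisation of heparan sulfate proteoglycans, possibly including glypican-3, so even at matched doses your adaptor could appear to slow normal removal by merely counteracting PEI. Try Lipofectamine, checking that empty-vector cells match untreated cells for surface glypican-3 and removal rate. Otherwise, electroporate.

Co-express GFP with the adaptor or empty vector. At 48 hours, bind antibody (about 5 µg/ml, extracellular epitope) for 30 minutes on ice, wash, and chase at 37 °C for 0, 15, 30, 60, 120 and 240 minutes. Chill, detach with EDTA, stain with far-red secondary and strain, since HepG2 clump. Fit the GFP-positive medians to an exponential with a plateau, comparing rate constants across three experiments.

Loss also includes shedding and antibody dissociation, so confirm internalisation once by confocal. If the antibody dissociates or clusters glypican-3, or you lack a cytometer, image a fixed time course using cell-impermeant SNAP dye. Save biotinylation for a stable line.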